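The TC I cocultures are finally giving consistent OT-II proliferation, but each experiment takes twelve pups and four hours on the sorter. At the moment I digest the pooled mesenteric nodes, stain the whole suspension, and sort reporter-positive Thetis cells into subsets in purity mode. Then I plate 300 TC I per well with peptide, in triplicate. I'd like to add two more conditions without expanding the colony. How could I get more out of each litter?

I'd add magnetic depletion before staining and try widening your TC I gate. Most of your sort time goes on lymphocytes, while TC I lose viability and get discarded in purity-mode conflicts. Use biotinylated CD19, TCRβ and Ter119 antibodies with streptavidin beads, then stain the unbound fraction. Removing about 90% of cells could bring the sort to an hour or less. Try it on half of one pool, comparing live TC I recovered and OT-II proliferation, and check the bound fraction for losses.

TC I express so little RORγt that a reporter gate can discard up to half in two-week-old mesenteric nodes. Sort them as lineage-negative, CXCR6-negative, MHCII-high, NCAM1+ cells regardless of reporter. The negative fraction may not behave identically, so compare Aire expression and OT-II responses between fractions before pooling.

Keep purity mode, use a 100 µm nozzle, and sort directly into wells containing complete medium, since washing a few thousand cells loses many of them. If sort efficiency stays below about 80%, lower the event rate.

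Next, test 300, 150 and 75 TC I per well in 96-well V-bottom plates, keeping peptide concentration and the ratio to OT-II cells constant. Two extra conditions currently cost 1,800 cells, but if 150 works, you double your conditions without any gain in yield. Keep a 300-cell reference, and recheck Foxp3 induction if you measure it.

If you're still short, use duplicates, since independent litters are your real replicates. Harvesting near two weeks of age also helps, and spare cDC2s can cover any peptide or reagent titrations. I'd leave the digest alone now that the assay works.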